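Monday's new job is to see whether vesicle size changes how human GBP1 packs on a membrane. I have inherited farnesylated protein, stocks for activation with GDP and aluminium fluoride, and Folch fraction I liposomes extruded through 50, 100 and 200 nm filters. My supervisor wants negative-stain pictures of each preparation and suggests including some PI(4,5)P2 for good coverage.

Before thinking about curvature, I need protein on the membrane. On Folch, most of it will probably polymerise in solution, and neither 10% PI(4,5)P2 nor 10% phosphatidylserine fixes that. Worse, the free discs are about 59 nm wide, so I could count them as tiny coated vesicles and invent a preference for high curvature. Seen sideways, the stacks could pass for tubules.

So I will remake the series from brain polar lipid extract, keeping Folch with 25% cholesterol as a fallback. This choice rests on little evidence and not every lab sees the same thing, which means testing our bottle first.

Spinning will not settle it, as polymers come down without lipid. I will put Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE in the vesicles, excite at 495 nm, and correct for direct rhodamine excitation. If I590/(I590 + I520) climbs after activation and a border roughly 28 nm deep hugs the vesicles, I can study packing. A protein-only activated grid will show me which particles to exclude.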